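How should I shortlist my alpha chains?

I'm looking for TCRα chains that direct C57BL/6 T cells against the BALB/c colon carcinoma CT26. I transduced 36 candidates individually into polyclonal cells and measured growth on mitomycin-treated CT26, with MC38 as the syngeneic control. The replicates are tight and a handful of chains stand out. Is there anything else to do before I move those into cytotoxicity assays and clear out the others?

Best answer: Rescreen all 36 against BALB/c splenocytes alongside CT26, and shortlist anything positive on either. Tight replicates won't reveal cells that kill CT26 without proliferating against it, and those could represent half your killers. Splenocytes may provide better costimulation, although that explanation is unproven.

Expose BALB/c and control C57BL/6 splenocytes to mitomycin C (25 µg/mL, 45 minutes, 37°C) and wash three times. Mix 300,000 with 100,000 responders in 200 µL, in triplicate round-bottom wells. Read at 72 hours and repeat independently. Judge each stimulator separately by ANOVA with Tukey's correction. A hit must beat its own syngeneic and unstimulated backgrounds, plus the allogeneic responses of untransduced and vector-only cells.

Then let cytotoxicity decide. Put T cells on untreated fluorescent targets at 2:1 for 24 hours, add propidium iodide, and calculate dead targets over total targets. You want significantly more CT26 death than control T cells cause, with MC38 spared.

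Evidence for the size of the loss is sparse, so count your splenocyte-only killers, and try some double negatives before discarding anything.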